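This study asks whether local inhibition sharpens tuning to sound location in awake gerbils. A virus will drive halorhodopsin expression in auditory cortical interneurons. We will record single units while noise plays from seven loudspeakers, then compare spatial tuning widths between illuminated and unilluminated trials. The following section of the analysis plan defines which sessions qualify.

Qualifying sessions must begin with recordings made before any illumination. Brief pulses will then climb from dim only until spontaneous firing clearly increases, which fixes the intensity. Firing is our guide because equal brightness can produce unequal silencing. Brighter exploration is excluded, since excessive suppression may abolish responses and cause permanent bursting, distorting both trial types and hiding tuning effects.

Reports on bright light conflict, and this hazard has no measured threshold. We will therefore verify in each gerbil that unilluminated firing, burstiness, and noise responses remain stable after calibration and at completion. Lasting changes make a null inconclusive.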